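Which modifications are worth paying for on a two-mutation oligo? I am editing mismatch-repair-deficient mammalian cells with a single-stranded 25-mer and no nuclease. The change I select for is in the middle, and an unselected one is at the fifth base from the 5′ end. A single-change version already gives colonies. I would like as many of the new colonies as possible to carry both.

Pay for three phosphorothioates, at linkages 5–6, 6–7 and 7–8. After annealing, an endonuclease apparently cuts within the 5′ arm, separating your outer mutation from the selected one, so a plain backbone mostly yields single edits. Protecting the bonds immediately 3′ of that mutation can make double edits the large majority. Location decides the outcome: a terminal block does nothing for retention, and one further inward leaves a cleavable gap and recovers only about half as many. The evidence is from a single locus, so sequence a few colonies from protected and unprotected oligos first.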